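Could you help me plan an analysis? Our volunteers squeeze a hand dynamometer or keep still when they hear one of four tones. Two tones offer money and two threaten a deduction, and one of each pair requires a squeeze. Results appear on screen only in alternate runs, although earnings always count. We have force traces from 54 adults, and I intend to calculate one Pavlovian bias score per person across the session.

Score the two run types separately, and predict more bias with results hidden. For each, calculate (squeeze-to-win − squeeze-to-avoid) + (still-to-avoid − still-to-win) from accuracy. Without feedback, responding tends to drop mainly for loss cues, which can enlarge the bias by over a third even while overall accuracy improves. A session average would bury that difference. Evidence for the size is thin, so check it in your traces. Inspect all four conditions before interpreting the change, because either lower perceived control or greater caution, with squeeze-to-win stuck at ceiling, could produce it.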